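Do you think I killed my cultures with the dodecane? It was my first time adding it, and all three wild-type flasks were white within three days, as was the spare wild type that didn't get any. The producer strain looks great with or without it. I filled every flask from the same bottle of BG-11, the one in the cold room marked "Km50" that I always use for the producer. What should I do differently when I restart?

No, it was almost certainly the medium. "Km50" means kanamycin at 50 µg/mL, which your producer is resistant to and your wild type isn't. The spare flask died without any dodecane, and the producer is happy with it, so nothing here points to the overlay or your technique.

Restart the wild type in BG-11 without antibiotic, using a plate, stock culture or frozen vial that never met that bottle. The white cultures aren't worth rescuing. If you need to streak it first, check that the agar is antibiotic free too. Grow a healthy green preculture, then inoculate at an OD730 of about 0.1 to 0.2. You can add the dodecane as before, with 5 to 10% of the culture volume being usual. Keep one flask without it again, since that control is what made this easy to diagnose.

For a fair comparison, keep kanamycin in the producer's preculture, then spin down both strains, wash once and resuspend them in the same plain BG-11 at matching ODs. A fully segregated chromosomal insertion should be fine without selection for one run. If the construct is on a plasmid or isn't fully segregated, keep the producer on kanamycin and ideally use a resistant empty vector strain as the control. Either way, restart both together so that they're the same age. Your current producer flasks are useful for practising overlay sampling and checking the GC method in the meantime.

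Give the plain bottle a different colour of tape, and fill the wild-type flasks before the Km50 bottle comes out of the cold room.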